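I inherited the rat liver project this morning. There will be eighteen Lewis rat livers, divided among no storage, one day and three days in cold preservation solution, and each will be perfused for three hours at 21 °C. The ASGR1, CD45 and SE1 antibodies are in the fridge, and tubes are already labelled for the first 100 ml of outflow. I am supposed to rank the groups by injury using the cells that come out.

Those tubes assume that damaged hepatocytes leave straight away. But three-day livers yield their intact ones late, so their opening share could be a small fraction of the one-day value. I would end up calling longer storage gentler.

I need a sample that spans the run. I will divert that 100 ml, recirculate about 400 ml for all three hours, and collect it, well mixed, before flushing. My score will be 100 × hepatocytes / nucleated cells. With so little validation behind it, I will check the group order against bile output.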